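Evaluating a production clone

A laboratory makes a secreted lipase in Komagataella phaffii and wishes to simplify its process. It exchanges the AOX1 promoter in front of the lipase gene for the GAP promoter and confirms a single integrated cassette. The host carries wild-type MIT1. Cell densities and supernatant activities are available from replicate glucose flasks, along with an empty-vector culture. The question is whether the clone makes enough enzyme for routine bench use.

Activity accumulates in such cultures as growing cells transcribe the lipase gene from GAP and secrete the product. Each reading reflects the amount of biomass, its output, and the stability of the enzyme in the medium.

A GAP exchange needs more scrutiny when it provides the only source of a methanol-induced activator, such as Mit1, in cells that must grow on methanol. One copy then falls below the induced native supply, and copy number has to be titrated against growth and formaldehyde clearance. Here the exchanged promoter drives the lipase itself. The activator gene is unaltered, and GAP expression on glucose does not require methanol induction.

The ordinary evaluation is therefore appropriate. Assay each supernatant at a dilution that gives a linear rate, subtract the empty-vector background, and multiply by the dilution factor. Report activity per milliliter and per unit of biomass, with the variation among flasks. Multiply volumetric activity by the intended harvest volume, allow for purification losses, and accept the clone if the result meets the laboratory's needs.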